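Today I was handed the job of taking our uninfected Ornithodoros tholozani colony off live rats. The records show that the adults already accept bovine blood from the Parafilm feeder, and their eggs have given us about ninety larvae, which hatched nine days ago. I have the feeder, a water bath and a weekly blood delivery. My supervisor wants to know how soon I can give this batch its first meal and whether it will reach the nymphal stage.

I am tempted to copy the adult routine, but these larvae appear too small to attach to a membrane, and I could stall the whole batch. They need to lie in the blood itself overnight, which most survive.

They are too young for the established window of 14–32 days, so I will wait another week, keeping them dark at 25°C and 80% relative humidity. I need heparinized bovine blood, Borrelia-negative by PCR and no older than seven days.

Each 1.5 mL conical tube will get 100 µL and five larvae, then spend the night in the bath at 35°C. Next morning I will draw off the blood, rinse three times in phosphate-buffered saline, and dry the larvae on tissue. Fed ones go back to the incubator singly, under lids with two holes covered inside with breathable tape. Unfed ones try again in a week.

Since the ideal duration is unsettled, I will start with three tubes and log the hours. I will score feeding and deaths against all exposed, score moults against those fed, and expand once I see nymphs.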